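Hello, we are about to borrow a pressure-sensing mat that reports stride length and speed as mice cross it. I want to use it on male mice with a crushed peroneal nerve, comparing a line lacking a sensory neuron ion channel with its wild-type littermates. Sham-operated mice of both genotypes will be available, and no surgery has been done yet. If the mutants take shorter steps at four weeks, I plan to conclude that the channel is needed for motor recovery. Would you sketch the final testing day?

A quick reading of the mat could label your better performers as impaired. That happens in female Mir21 knockout mice after 12 weeks of neck cord compression: their strides are shorter than wild types', but they swim faster and stay on a rotating rod longer. Your nerve injury may or may not behave that way, so test it in all four groups.

Record crossings and compare strides at equal speed. Let mice settle for an hour, then count withdrawals to ten touches per paw with a 0.4 g von Frey filament. Collect presurgical counts too, excluding mice with more than two from the sensitivity analysis. Finally, film swimming at 25–30°C and calculate speed from unbroken swims without wall contact.

If the rankings match, rely on the mat. If they conflict and shams show the same stride gap, compare each genotype with its own shams. If the conflict follows injury only, first try repeating mat and filament tests with a non-sedating analgesic and with vehicle, to see whether pain relief closes the gap. Publish conflicting gait and swim results as separate findings.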